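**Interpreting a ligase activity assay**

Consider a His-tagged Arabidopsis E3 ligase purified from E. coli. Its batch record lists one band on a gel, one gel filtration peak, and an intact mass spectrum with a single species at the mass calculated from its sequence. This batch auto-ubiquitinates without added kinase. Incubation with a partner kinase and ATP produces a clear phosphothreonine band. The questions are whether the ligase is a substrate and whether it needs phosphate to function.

A no-kinase sample is a valid baseline when its protein is unmodified. Bacterial expression does not guarantee this, since host Ser/Thr kinases can sometimes fill target sites and activate a recombinant enzyme. Preparations of unknown status therefore call for a comparison of untreated, phosphatase-treated and rephosphorylated material.

Here the spectrum settles the matter. Each phosphate would add about 80 Da, and the only species present has the calculated mass. Phosphatase pretreatment would add handling without improving the baseline, so use the batch as purified.

Incubate equal portions with ATP and either active or kinase-dead partner for one hour at 30°C. Blot them and divide the phosphothreonine signal by the tag signal. An increase specific to active kinase identifies the ligase as an in vitro substrate. Then compare auto-ubiquitination using equal amounts of ligase, checking that ubiquitin attached to the kinase does not inflate the ladder.

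The activity already seen without kinase shows that phosphorylation is not required in this assay. It could still alter the rate, and its role in the plant must be tested separately.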